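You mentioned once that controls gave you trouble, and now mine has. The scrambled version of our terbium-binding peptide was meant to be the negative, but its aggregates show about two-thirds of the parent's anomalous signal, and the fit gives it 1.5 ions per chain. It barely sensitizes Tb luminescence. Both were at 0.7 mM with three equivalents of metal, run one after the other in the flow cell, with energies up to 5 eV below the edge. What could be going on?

Most likely, your scramble really does bind terbium. Scrambling keeps every carboxylate, and aggregation can bring them together into makeshift sites. Anomalous scattering counts ions however they are held, whereas sensitization needs a nearby antenna and is weakened by coordinated water. In order, I'd consider these causes:

1. The binding is nonspecific. Try 0.5 to 1 equivalent of Tb, where the designed site should be favoured. For a true negative, replace the coordinating Asp and Glu with Asn and Gln, and check solubility.
2. The aggregates may accumulate terbium salt, which survives background subtraction and counts as bound in a homogeneous fit. Refit both samples with peptide-Tb, salt and water phases, taking the ratio from the peptide phase alone. Scattering cannot fix that split uniquely, so check by ICP.
3. Parent material stayed on the cell window, if it ran first. Compare the bracketing buffers, then run the scramble first in a clean cell.
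4. Fluorescence or absorption errors are inflating both signals near the edge. Look for a rising high-q background, and refit with a constant background per energy, omitting points within 20 eV.
5. Terbium hydroxide or phosphate has precipitated. Use phosphate-free buffer near pH 6.5, and run a peptide-free blank.

The quickest test needs no beamtime. Pellet both samples and measure supernatant Tb by ICP, along with the remaining peptide. If the scramble is fully aggregated, 1.5 ions per chain would remove half of your 2.1 mM Tb. If it does, and the blank loses none, the uptake is real. Then wash the pellets and measure their Tb and peptide, since a ratio that survives washing points to binding rather than salt. Either way, the scramble remains a useful control for forming the luminescent site.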